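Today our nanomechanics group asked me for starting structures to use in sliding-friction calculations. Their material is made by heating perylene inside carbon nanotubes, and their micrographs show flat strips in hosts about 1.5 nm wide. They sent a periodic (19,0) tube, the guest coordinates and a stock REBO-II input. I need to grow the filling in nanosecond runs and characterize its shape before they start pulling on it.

I should weaken C–H bonding only modestly, moving its attractive exponent β from 1.4344 to around 1.54 Å⁻¹ (about 3.8 eV), with no hydrogen discarded. Stock bonds would stall fusion. Drastic weakening would strip the edges, and I could hand over a rolled-up shell with entirely different wall contact.

That value suits an (18,0) host, so my wider tube needs its own scan. I'll begin with 1.50 to 1.57, advancing by 0.01, and use several packings because their effect is uncertain.

I'll start near 33 guest carbons per nanometer, let the wall move, and add wall–guest carbon Lennard-Jones forces (ε = 0.00284 eV, σ = 3.4 Å). My NVT schedule is 100 K/ps up to 3000 K, then 1 ns there, using 0.1 fs steps and 0.01 ps damping.

After minimizing, I'll look for many hexagons together with a small mean distance from the guests' best-fit plane. Roughly 0.7 Å and 0.3 bound hydrogens per carbon are my provisional guides. Leftover hydrogen-rich pieces send β upward, and naked, curling edges send it downward.

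This gives me structures without establishing real growth chemistry. I'll restore the original β for the friction work.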